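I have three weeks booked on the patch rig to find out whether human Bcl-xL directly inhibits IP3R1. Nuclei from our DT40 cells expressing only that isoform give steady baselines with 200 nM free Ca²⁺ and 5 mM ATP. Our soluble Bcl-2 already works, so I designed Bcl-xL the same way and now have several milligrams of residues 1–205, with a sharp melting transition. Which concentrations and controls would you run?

Make full-length Bcl-xL before using that rig time. Your design omits the C-terminal membrane anchor, and although purified Bcl-2 inhibits without it, Bcl-xL may do nothing. You could spend three weeks recording a false negative.

First, express residues 1–233 with an N-terminal His6 tag, which you can leave on. Keep your present batch for comparison. Get an intact mass on the new material, because E. coli can clip the tail and neither the tag nor an ordinary gel will warn you. Inclusion bodies or cell-free production with nanodiscs are your fallbacks.

Second, show that it works on membranes. Your melting curve cannot tell you this, since removing the anchor can raise stability while sharply reducing potency. Combine dye-loaded liposomes with 100 nM Bax, 20 nM cBid and 8–500 nM Bcl-xL, taking release without Bcl-xL as 100%. Look for half-inhibition in the low tens of nanomolar. Your short version may need 5–10 µM.

Third, choose an IP3 dose that leaves your channels well below maximal activity. In your solutions, 1 µM should keep them open about a quarter of the time, but check your baselines. Avoid 10 µM, which can override inhibition. Add a series near 100 nM to look for sensitization, which remains an unsettled possibility.

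Fourth, interleave vehicle, both Bcl-xL versions at 0.1, 0.3 and 1 µM, and your purified Bcl-2 as the positive control. If every protein inhibits except the short Bcl-xL, the tail is necessary under your conditions.

Fifth, run full-length K87D, expecting opening close to baseline. It is less stable and roughly four times weaker against Bax, so make sure your batch still protects liposomes.

The case for the anchor rests on few recordings of one isoform, so let your own comparison decide. It will not tell you how the tail acts or whether cells need it for this regulation.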